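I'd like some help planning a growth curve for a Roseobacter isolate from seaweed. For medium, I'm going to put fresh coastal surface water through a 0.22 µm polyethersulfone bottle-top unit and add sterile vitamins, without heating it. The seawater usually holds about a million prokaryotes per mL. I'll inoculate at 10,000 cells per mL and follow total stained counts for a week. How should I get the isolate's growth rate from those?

Fix the medium first. About a tenth of the native heterotrophic prokaryotes, especially small-celled types, will pass that filter. Assuming 12% until you count, each mL starts with 120,000 of them beside your 10,000, so total counts won't represent your isolate.

Passage varies between membranes, so count your stained filtrate against a cell-free blank, using settings that detect dim cells. Try 0.1 µm filtration and recount, as some may still pass. Incubate uninoculated medium alongside your cultures. Once that control stays at blank level, calculate ln(Nₜ/N₀)/t from measured initial and later counts during exponential growth.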